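When you measure DNA nicks by polymerase labeling with near-infrared dUTP, it is tempting to load the reaction straight onto agarose and let the gel separate DNA from free nucleotide. But the dye stock can contain fluorescent impurities that run at or near genomic DNA. A distinct band far from the free nucleotide therefore does not by itself prove incorporation.

This warning rests on limited bench experience, and the impurities' share of the signal isn't established. On 1% agarose-TBE gels, CF680R-dUTP consistently carries impurities, some of which comigrate with DNA. Some Atto680-dUTP batches carry impurities that run slightly slower than DNA, while others are clean enough to load directly. What the material is remains unknown. It may migrate there by itself, or stick to DNA or reaction proteins. Whether other dyes, suppliers or gel systems behave alike is open, so check whichever you use.

For each dye batch, run an unpurified reaction containing DNA and the usual amount of dye, but no polymerase, beside your weakest sample. Fluorescence at or near the DNA band in this control is background, however it got there.

A workable cleanup is to pass stopped reactions, including controls, through a P30 gel-filtration spin column before loading. Confirm it with a no-polymerase control that has been through the column. If background persists, try another batch or dye.

Scan the dye at 700 nm, then stain the gel and normalize fluorescence to the DNA in each band, which accounts for column losses. For embedded ribonucleotides, digest with RNase HII and label in one tube, then subtract the normalized signal of a matched reaction without RNase HII. Background that is equal in both normalized signals cancels. Left uncorrected, a shared background inflates raw intensities and pulls fold changes toward one. Report relative values, and check linearity with mixtures of lesion-rich and control DNA.

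Dye choice trades brightness against cleanup. After the column, CF680R gives about 14 times the signal of Atto680, with similar fold changes. Atto680 works with 100–500 ng of DNA. Below 100 ng, CF680R's brightness makes it the first dye to try, but confirm that your weakest sample stands above background.

Use the column routinely with CF680R-dUTP. With Atto680-dUTP or another dye, load directly only when that batch's unpurified control is negligible beside your weakest sample.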